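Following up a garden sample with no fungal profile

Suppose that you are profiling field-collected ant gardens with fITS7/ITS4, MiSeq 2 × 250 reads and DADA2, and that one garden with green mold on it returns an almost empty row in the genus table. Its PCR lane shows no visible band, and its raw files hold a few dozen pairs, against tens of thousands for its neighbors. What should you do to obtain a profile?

A moldy garden can lose most of its reads in DADA2 when poor Trichoderma tails fail filtering and merging. Trimmomatic SLIDINGWINDOW:5:20 fixes that problem, in which plentiful raw pairs yield few merged ones. This sample has no band and hardly any raw pairs, so its loss precedes the software. Troubleshoot at the bench.

1. Inspect the PCR controls. A working positive control points toward this extract or its individual reaction.
2. Quantify the extract by fluorometry, because there may be too little DNA to amplify.
3. Repeat the PCR with undiluted, 1:10 and 1:100 template. Dilution often relieves inhibition from soil and plant compounds.
4. Add some extract to a reaction containing control fungal DNA. If that fails while the control alone amplifies, the extract is inhibitory.
5. Clean up an inhibited extract, or re-extract with thorough bead beating if the yield is low. Include a blank to reveal contamination.
6. Once you have a clear band and clean negative controls, resequence the sample and analyze it with the rest of the batch.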